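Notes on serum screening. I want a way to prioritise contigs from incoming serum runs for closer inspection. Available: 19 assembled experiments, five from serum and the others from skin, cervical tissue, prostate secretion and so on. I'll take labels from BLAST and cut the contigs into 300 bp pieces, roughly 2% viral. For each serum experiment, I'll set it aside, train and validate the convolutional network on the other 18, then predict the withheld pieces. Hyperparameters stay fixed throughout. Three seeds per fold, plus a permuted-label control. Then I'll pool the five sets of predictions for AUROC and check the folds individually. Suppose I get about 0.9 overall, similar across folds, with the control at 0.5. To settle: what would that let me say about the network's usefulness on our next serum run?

The network learns short sequence patterns that separate BLAST-labelled viral pieces from the rest. Withholding a whole experiment keeps its contigs and library quirks out of training, so each fold rehearses the arrival of a new serum run, with four other serum experiments among the 18 available to learn from.

Could the skin, cervical and prostate data dilute patterns useful in serum? Any such cost is already included in the 0.9, because that score comes from mixed training and serum-only testing. A serum-only model might do better or worse, but it would not change how well this one performs.

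Agreement across folds shows that no single easy experiment is carrying the pooled score, and the permuted control at 0.5 shows that the pipeline finds nothing when the labels are meaningless.

I could therefore say that the network should be useful for prioritising our next serum run, assuming similar preparation and sequencing. Expect an AUROC near 0.9, meaning that a random viral piece outranks a random non-viral piece about nine times in ten, with viral defined by BLAST. At 2% prevalence, the shortlist will still contain non-viral pieces, so I'll use precision among the top-ranked held-out predictions to choose how far down to inspect.

Decision: train on all 19 with the same settings, average the piece scores for each incoming contig, and inspect from the top.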